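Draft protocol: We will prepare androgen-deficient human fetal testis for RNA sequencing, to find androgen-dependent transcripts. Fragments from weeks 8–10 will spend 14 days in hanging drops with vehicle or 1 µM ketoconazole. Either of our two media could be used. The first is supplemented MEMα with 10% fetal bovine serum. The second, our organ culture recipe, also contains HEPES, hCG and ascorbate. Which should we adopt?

Comments: One recipe contains a signal that raises production of the hormone you are trying to remove. A pathway that is only partly obstructed may still deliver plenty of product when it is urged on, so exposure to an inhibitor doesn't guarantee deprivation.

The signal here is hCG. It can abolish measurable androgen suppression by ketoconazole, probably because stimulated Leydig cells make up for the enzyme block. In the second medium you could end up sequencing two androgen-replete groups, and miss the transcripts you want.

Choose the first. It is less physiological, but the tissue secretes enough testosterone without hCG for inhibition to show. Findings vary among laboratories, so establish the deficiency before paying for libraries.

1. Make the base medium without hCG or LH.
2. Divide each fetus's tissue between vehicle and 1 µM ketoconazole, both with 0.1% DMSO. Give 1 IU/mL hCG only to a separate responsiveness arm.
3. Culture 1 mm³ fragments in 40 µL drops, replacing all medium every 48 hours and pooling it per fragment.
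4. Measure testosterone and androstenedione by LC-MS/MS, against vehicle from the same fetus.
5. Sequence only once suppression is confirmed. At these ages, look for testosterone to drop by roughly 70%.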